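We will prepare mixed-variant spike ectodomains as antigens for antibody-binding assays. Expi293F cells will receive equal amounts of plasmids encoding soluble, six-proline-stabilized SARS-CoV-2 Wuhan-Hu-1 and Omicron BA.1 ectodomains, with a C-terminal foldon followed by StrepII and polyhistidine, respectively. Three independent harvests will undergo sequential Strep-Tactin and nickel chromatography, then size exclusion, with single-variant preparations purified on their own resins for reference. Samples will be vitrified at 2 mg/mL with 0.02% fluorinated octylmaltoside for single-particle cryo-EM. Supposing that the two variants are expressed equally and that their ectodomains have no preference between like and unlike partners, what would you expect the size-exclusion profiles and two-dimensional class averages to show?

Expect the doubly purified material to give one main size-exclusion peak at essentially the same volume as the single-variant trimers, perhaps with a little aggregate near the void. The class averages should show ordinary prefusion spikes, with triangular top views and tapered side views, much like the references.

With equal expression and random assembly in cotransfected cells, trimers form in a 1:3:3:1 ratio, so about three quarters contain both variants. Strep-Tactin removes the all-BA.1 trimers, and nickel removes the all-Wuhan-Hu-1 trimers. What remains is a mixture of the two 2:1 compositions, produced in equal amounts, although tag number may shift their recovery somewhat. Their masses and shapes are too similar for size exclusion to separate.

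Could the tags hinder assembly, alone or together? They would need to disrupt the foldon or the extensive contacts between protomers. Both are short, flexible peptides placed beyond the foldon, away from those interfaces, and neither has a reason to repel the other. They should have no meaningful effect on trimer formation.

The variants differ by a few dozen residues per protomer, which two-dimensional averages will not distinguish. The proportion of raised receptor-binding domains may vary, but will not identify individual protomers. Retention on both resins, followed by elution at the trimer position, supplies the evidence for mixed composition, while the images confirm that the particles are properly folded. The plan is suitable for preparing these antigens.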